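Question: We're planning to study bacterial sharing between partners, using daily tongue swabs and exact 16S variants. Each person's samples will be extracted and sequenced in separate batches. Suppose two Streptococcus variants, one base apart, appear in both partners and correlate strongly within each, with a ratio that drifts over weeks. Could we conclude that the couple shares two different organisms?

Best answer: People will ask about cross-contamination between partners' samples, but separate processing makes that unlikely. The weaker step is reading a changing proportion as evidence that two things exist apart. A pooled measurement can shift even when every contributor contains both components, provided that contributors contain different amounts.

Imagine one strain with three copies of the first variant and one of the second, and another with two of each. As their abundances change, the ratio drifts, although every cell has both. Something like this probably explains drift between true gene copies. Assigning each variant its own organism would inflate your tally of shared taxa and create a false association.

So you couldn't conclude that yet. Autocorrelation leaves a shared cell possible, just as a flat ratio would leave it unproven. Classify the two sequences and BLAST both against whole genomes of the matching streptococci and their relatives. If one genome has exact matches at separate loci, count one shared taxon, perhaps comprising several strains. Compare read and copy ratios, and look for swabs where either variant is abundant alone. If no genome has both, report the tally both ways, and sequence isolates from the couple if your claim hangs on it.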